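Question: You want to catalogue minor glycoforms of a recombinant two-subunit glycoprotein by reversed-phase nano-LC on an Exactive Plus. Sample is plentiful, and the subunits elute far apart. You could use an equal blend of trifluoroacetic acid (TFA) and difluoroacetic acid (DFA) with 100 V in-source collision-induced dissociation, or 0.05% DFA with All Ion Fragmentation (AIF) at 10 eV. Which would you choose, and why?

Model answer: The first option keeps some of an interfering substance and counts on a later step to strip it away. Weakly bound material comes off only if enough energy actually reaches it. Being at the end of a control's range is no evidence of that, and different controls cannot be compared by their readouts.

Here the interferent is TFA, which still attaches to protein when halved or blended. Source activation at 100 V can leave its adducts near 30%. Signal is then divided among satellites, so faint glycoforms vanish or overlap while spurious ones appear. Minimum-energy AIF lowers TFA adducts to roughly 3%. The likely, but unproven, explanation is more effective activation in the collision cell. These figures rest on one protein and instrument.

Choose the second option. DFA alone leaves about 10% adducts, and adding AIF makes them mostly undetectable. The price is some chromatographic resolution, which these subunits can afford. Keep DFA at 0.05%, since 0.1% loses weak forms. Compare runs with and without AIF for increased sialic acid loss (291.095 Da), then catalogue only clean, non-overlapping isotope patterns that exceed a fixed threshold in all three replicates.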